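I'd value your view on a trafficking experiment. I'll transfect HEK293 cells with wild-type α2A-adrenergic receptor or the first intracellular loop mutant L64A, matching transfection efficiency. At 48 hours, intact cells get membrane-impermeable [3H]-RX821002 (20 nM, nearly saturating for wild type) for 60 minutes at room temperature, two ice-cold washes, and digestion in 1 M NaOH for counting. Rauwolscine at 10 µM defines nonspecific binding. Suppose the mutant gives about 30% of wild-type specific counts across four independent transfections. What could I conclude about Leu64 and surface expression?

The first thing I notice is that 20 nM is nearly saturating for wild type, while the mutant's affinity hasn't been measured. Could L64A reach the surface normally and just bind less ligand?

Taking a wild-type Kd of roughly 1–2 nM, you occupy about 90–95% of receptors. To get 30% of that signal from the same number of receptors, the mutant's Kd would have to rise to about 50 nM, a loss of some 25- to 50-fold. Even a fivefold loss would leave roughly 75–85% of the signal. Leu64 is on the cytoplasmic side, well away from the binding pocket in the outer part of the helical bundle. RX821002 is also an antagonist, so altered G protein coupling should barely affect its binding, and brief ice-cold washes limit dissociation. An affinity change large enough to explain your result is therefore unlikely.

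With transfection matched, nonspecific binding subtracted and the effect reproduced in four transfections, I would take the counts at face value. Leu64 is needed for normal surface expression of the α2A receptor in these cells, and replacing it with alanine lowers surface receptor number by about 70%.

That is a steady-state measurement, so it doesn't yet say whether the residue acts in folding, export or stability. If you want to pursue the mechanism, total receptor levels and colocalisation with an ER marker would be the natural next step.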